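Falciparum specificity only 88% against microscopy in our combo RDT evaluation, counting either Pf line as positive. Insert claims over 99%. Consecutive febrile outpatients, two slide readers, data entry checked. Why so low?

Most likely, many of your "false positives" contain real falciparum antigen. HRP2 persists for weeks after treatment, and some current infections are too sparse for either reader to see. Insert figures often come from clearly uninfected people, so 88% is unsurprising in endemic outpatients.

First split the discordant cases by which Pf line appeared, and by whether microscopy was negative or showed another species. HRP2 alone with a negative slide suggests persistence or low density, so check for antimalarial use in the past four to six weeks. Both lines together favour a missed active infection, because pLDH clears within days of effective treatment. Have those slides reread blind over at least 200 thick film fields, and check the staining, since a poor slide misleads both readers.

If Pf-pLDH alone is positive, particularly with another species on the slide, suspect cross-reaction. On the Bioline P.f/P.f/P.v test, P. malariae and P. ovale can give this pattern, and your either-line rule would count them as falciparum. Treat these as species unresolved, and confirm falciparum before investigating hrp2/3 deletions. The cross-reaction may not occur with every kit or in every setting, so check by calculating that line's specificity against each species separately.

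Faint lines clustering by operator or lot point instead to late reading, incorrect volumes or faulty kits. Watch a few tests being performed with a timer, and compare a second lot on known negative blood.

The best deciding test is species-specific PCR, including malariae and ovale, on all discordant samples, plus a random set of concordant positives and negatives. Falciparum DNA supports an infection missed by microscopy, although it can also linger after treatment. Another species alone suggests cross-reaction, while negative PCR with recent treatment supports persistence. For any unexplained remainder, consider rheumatoid factor interference. If you saved no blood, DNA can often be recovered from the used RDT strips.

Keep 88% as your primary result against microscopy, with its confidence interval, then add specificity for each line and after excluding recently treated patients. Weight any PCR-based estimate for your sampling, because correcting only the discordant results flatters the test.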